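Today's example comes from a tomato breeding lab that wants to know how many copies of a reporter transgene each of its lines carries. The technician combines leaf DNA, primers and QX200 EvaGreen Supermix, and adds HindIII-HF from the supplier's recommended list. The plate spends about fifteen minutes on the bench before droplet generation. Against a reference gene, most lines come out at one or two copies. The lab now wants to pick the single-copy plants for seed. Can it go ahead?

Not yet, because nobody has seen that this DNA was cut. Transgenes often insert in tandem, and copies that stay joined travel into one droplet. A whole array can therefore pass as a single copy. The enzyme is supposed to prevent that, but in this supermix HindIII-HF can leave DNA largely intact after fifteen minutes at room temperature. So can BamHI-HF. Both cut at 37 °C, while ScaI-HF works on the bench, though not necessarily to completion. The evidence is limited to one laboratory and one formulation, and the size of the counting error is unknown, so test your own enzyme, mix and temperature.

First, read the map. Your enzyme must cut between copies and spare both the target and reference amplicons.

Second, make 22 µL test reactions with 1× supermix, 5.5 U of enzyme and about 140 ng of DNA, so that you can see it on a gel.

Third, hold one for fifteen minutes at room temperature and its twin at 37 °C. Include uncut DNA and a digest in the enzyme's own buffer.

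Fourth, run them all on agarose. Cut genomic DNA becomes a smear. If you also test a plasmid with one site, it should move from the fast supercoiled band to its full linear length.

Fifth, adopt the condition that looks like the buffer digest. Here, expect that to mean fifteen minutes at 37 °C before making droplets. Warming afterwards is too late, since the copies are already trapped together. If neither condition works, change enzymes, or digest separately and dilute into the mix.

Sixth, check that warming adds no positives to your blanks, and confirm that copy numbers agree with a predigested sample or a known line. A smear cannot tell you that every repeat came apart.

Then rerun the tomatoes and choose your plants.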